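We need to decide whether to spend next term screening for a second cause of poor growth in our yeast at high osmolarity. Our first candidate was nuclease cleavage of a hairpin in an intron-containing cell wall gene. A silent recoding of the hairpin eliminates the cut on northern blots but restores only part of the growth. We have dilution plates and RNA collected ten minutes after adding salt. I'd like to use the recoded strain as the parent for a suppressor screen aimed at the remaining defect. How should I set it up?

Before screening, compare your strain with one lacking a few codons at the hairpin tip, keeping the frame and confirming protein function and loss of cleavage. Silent changes can introduce a splice acceptor that routes the message into decay. Part of your remaining defect could therefore come from the edit, and the screen could simply return splicing mutants.

Inspect the recoded region for acceptor motifs. Run RT-PCR from before the donor to beyond the edit and native acceptors, preferably with the nuclear exosome impaired, and sequence new products. Sample beyond an hour too, because this decay can pause after salt shock.

Next, disable the donor in the parent and both hairpin alleles. If that has little effect alone but raises the recoded strain to the deletion's better growth, added splicing is the likely cause. The evidence rests on one gene, so let these controls decide.

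Choose a parent without new junctions and measure its growth rate across salt concentrations. Screen only if a defect remains, at a concentration that clearly separates it from healthy growth.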